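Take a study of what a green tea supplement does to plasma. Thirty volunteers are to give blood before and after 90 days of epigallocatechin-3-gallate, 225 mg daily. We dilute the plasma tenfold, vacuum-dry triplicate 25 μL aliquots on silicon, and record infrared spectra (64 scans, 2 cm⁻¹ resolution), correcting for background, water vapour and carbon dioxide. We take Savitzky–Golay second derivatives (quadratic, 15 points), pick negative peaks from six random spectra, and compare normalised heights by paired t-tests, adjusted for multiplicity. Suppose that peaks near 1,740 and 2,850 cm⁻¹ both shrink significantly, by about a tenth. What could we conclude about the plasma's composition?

Let's start with what absorbs at these positions. Near 1,740 cm⁻¹ we see ester carbonyls, mainly from triglycerides, cholesteryl esters and phospholipids, and near 2,850 cm⁻¹ we see CH₂ stretching, largely from their fatty chains. The catechin itself, at roughly micromolar levels or less, is too scarce to register.

Could differentiation have manufactured these peaks? It does amplify noise, but we average 64 scans and smooth over 15 points, and both positions are well-known plasma bands. If nothing had changed, noise would scatter our thirty paired differences around zero. It would not lower two chemically related peaks together.

Could the denominator have moved instead? Protein dominates dried plasma, so normalisation effectively gives us lipid relative to protein. Protein would have to rise by about 11% across the group to mimic this result, which is unlikely with consistent blood collection.

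So we can conclude that the plasma most likely contains less esterified lipid relative to protein, with the signal down by about a tenth. We cannot say which lipid class fell or by what absolute amount, although a lipid panel would help. Without a placebo group, we also cannot separate the supplement's effect from changes in diet, season or time since eating.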